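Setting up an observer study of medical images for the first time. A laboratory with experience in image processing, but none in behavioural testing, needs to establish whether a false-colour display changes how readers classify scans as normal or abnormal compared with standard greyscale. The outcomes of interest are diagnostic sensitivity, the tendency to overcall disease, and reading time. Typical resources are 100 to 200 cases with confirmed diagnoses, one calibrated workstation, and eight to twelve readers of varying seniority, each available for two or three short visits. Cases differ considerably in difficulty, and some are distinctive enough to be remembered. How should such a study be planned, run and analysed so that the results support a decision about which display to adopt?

Run a fully crossed multi-reader, multi-case study, in which everyone reads every case in both displays. Aim for twelve readers and about 120 cases, half abnormal, spanning the difficulty range. Obtain ethics approval and preregister an adoption rule, such as improved sensitivity with no more than five percentage points of specificity lost. Pilot with separate readers to check timing and estimate power, since small gains may be undetectable.

Schedule two visits at least four weeks apart to limit recall. Show half the cases in each display at the first and swap at the second, counterbalancing display blocks across seniority and shuffling cases within blocks. Change display only at a break, since colour scans mixed among grey ones might draw "abnormal" calls just by looking unusual, and switching may inflate reading times. At 20 seconds per case, reading takes 40 minutes. If that is too long, use three visits, keeping repeats four weeks apart.

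Use the most memorable cases for training, with feedback in both displays. Fix lighting and viewing tools, state the approximate prevalence, and withhold feedback during testing. Record a timed normal or abnormal decision, then a 0 to 100 suspicion rating.

Compare sensitivity, specificity and ROC area using the Obuchowski-Rockette method (MRMCaov in R), treating readers and cases as random, and fit a mixed model to log reading times. More hits and false positives with unchanged ROC area suggest that colour merely encourages calling disease. Keep greyscale unless the confidence intervals satisfy your rule.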